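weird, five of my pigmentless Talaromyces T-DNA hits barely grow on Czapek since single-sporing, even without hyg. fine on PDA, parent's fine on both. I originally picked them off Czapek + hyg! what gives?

They're probably auxotrophs or nitrate assimilation mutants that single-sporing unmasked. Such mutants can get through selection on Czapek, possibly fed by untransformed hyphae and Agrobacterium on the plate, wild-type nuclei or nutrient carryover from cocultivation. Czapek offers only nitrate as nitrogen and no vitamins, whereas PDA covers those gaps. Poorly nourished colonies often make little pigment, so your screen may have enriched for them.

Check that the cultures are free of bacteria, and keep strains well apart so they can't feed each other. Spot washed spores of the mutants and parent on plain Czapek and on Czapek with 10 mM ammonium, 0.1% casamino acids or 0.1% yeast extract, then read at five to seven days. Rescue by ammonium points to nitrate assimilation, especially if growth on plain Czapek is wispy but spreading, and switching nitrogen source fixes it. Rescue by casamino acids but not ammonium suggests an amino acid requirement. If only yeast extract works, try vitamins, adenine and uridine separately, then supplement with whichever helps.

If none works, swap sucrose for glucose to check for a sugar utilization defect. Also try washed mycelium as inoculum, since growth from hyphae but not spores would suggest a germination problem.

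Meanwhile, keep them on PDA, freeze stocks and confirm they're still hyg resistant. Before mapping the insertions, rescore pigment on a medium where they grow normally and the parent still colours up. Any that stay pale are your best pigment candidates.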